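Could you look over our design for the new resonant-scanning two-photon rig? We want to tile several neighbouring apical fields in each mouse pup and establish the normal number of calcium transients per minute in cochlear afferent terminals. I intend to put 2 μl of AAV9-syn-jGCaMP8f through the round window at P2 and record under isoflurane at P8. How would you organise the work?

Start by ordering Snap25-GCaMP6s breeders. With the injection you describe, expect only about one detected transient for every ten you would get with transgenic GCaMP6. That ratio is loose, as it spans different mouse lines. Weak expression may be leaving small events in the noise, although that hasn't been demonstrated. Tiling will give you more terminals, but it won't raise the rate detected in each. Save the virus for asking whether a mutation almost eliminates activity relative to identically injected controls. For your normal rate, run the tiled design on transgenic pups.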